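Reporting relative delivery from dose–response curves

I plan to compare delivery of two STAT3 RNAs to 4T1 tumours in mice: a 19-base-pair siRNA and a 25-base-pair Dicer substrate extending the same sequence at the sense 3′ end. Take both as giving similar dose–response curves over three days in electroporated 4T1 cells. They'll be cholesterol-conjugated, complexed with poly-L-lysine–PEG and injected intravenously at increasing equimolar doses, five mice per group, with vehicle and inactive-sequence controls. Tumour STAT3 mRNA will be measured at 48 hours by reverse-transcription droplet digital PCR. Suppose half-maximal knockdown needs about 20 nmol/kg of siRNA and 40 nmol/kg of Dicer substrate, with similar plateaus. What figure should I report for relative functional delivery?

The obvious reading is that the Dicer substrate is delivered about half as effectively as the siRNA. It takes twice as many injected molecules to achieve half-maximal knockdown, and the similar plateaus mean that you are comparing doses at the same level of effect. Relative functional delivery is the inverse of the dose ratio, so 20 divided by 40 gives 0.5.

That interpretation would fail if the RNAs differed in silencing strength or duration once inside cells. If the Dicer substrate were intrinsically half as potent, or its effect had faded by 48 hours, equal delivery could produce the same shift. This is worth considering because the longer duplex is processed by Dicer, which can affect the guide strand produced and how well it is loaded.

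Your electroporation comparison addresses that possibility directly. It puts the RNAs into the cytoplasm, bypassing circulation, tumour entry and endosomal escape, and they give similar dose–response curves in the same cell line. Those curves cover three days, which includes your 48-hour measurement. The RNAs also share a target sequence, so they encounter the same site on STAT3 mRNA. An intrinsic difference large enough to explain a twofold shift should have separated the electroporation curves, and it did not. The extra dose needed in mice is therefore reasonably attributed to getting active RNA from the injection into the tumour cell cytoplasm, which is what functional delivery means.

The straightforward reading holds. Report the Dicer substrate's relative functional delivery as about 0.5 on a molar basis, with a confidence interval from the fitted dose ratio. Equivalently, the siRNA is delivered about twice as effectively in this formulation, as measured by tumour STAT3 knockdown at 48 hours.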